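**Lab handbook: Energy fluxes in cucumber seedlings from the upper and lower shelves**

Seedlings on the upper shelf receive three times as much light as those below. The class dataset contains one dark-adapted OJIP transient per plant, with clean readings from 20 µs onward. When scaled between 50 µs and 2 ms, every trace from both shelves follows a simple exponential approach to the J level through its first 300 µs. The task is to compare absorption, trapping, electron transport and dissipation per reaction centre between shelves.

The exponential start of every trace shows that the standard JIP-test suits this dataset. Comparisons across growth light can go wrong when photosystem II units share excitation to different degrees. Sharing gives a sigmoidal start and lowers the calculated fluxes, which then need multiplying by 1 + C, where C measures that curvature. An exponential start means that C is effectively zero on both shelves, so follow the ordinary procedure.

1. **Read F50 at 50 µs, F300 at 300 µs, FJ at 2 ms and the maximum, Fm.** Use F50 as the origin for every plant, because the slope constant below depends on it.

2. **Calculate φ = 1 − F50/Fm.** This estimates the maximum fraction of absorbed energy that is trapped, and it links trapping to absorption.

3. **Calculate VJ = (FJ − F50)/(Fm − F50).** Expressing the J step as a fraction removes differences in overall signal strength between leaves.

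4. **Calculate M0 = 4(F300 − F50)/(Fm − F50).** The factor of four converts a rise over 250 µs into a slope per millisecond.

5. **Find trapping as TR/RC = M0/VJ.** This is the step that assumes independent units, which the shape of these traces supports.

6. **Find absorption as ABS/RC = (TR/RC)/φ.** Only part of the absorbed energy is trapped, so dividing by the yield recovers the total.

7. **Find electron transport as ET/RC = (TR/RC)(1 − VJ).** The second term estimates the share of trapped excitations that move an electron beyond the first quinone acceptor.

8. **Find dissipation as DI/RC = ABS/RC − TR/RC.** Energy that is absorbed but not trapped counts as dissipated.

9. **Compare the shelves using one value of each flux per plant.** Averaging the traces first would hide the variation needed for confidence intervals.

10. **Report the standard fluxes with a plot of the early rise.** The plot lets readers see why the usual equations apply.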